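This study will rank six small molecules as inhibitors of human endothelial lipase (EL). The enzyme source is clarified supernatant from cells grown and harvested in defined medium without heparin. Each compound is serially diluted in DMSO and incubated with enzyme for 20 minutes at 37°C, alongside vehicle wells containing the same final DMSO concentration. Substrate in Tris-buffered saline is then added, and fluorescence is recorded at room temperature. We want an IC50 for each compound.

**Choice of reference.** All compounds will be compared with the vehicle wells on their plate. A separate baseline would be needed for wells containing heparin, which at 1 U/ml can hasten soluble EL's decay at 37°C enough to imitate an inhibitor. Here none enters through culture, harvest or assay, so the shared vehicle control is sufficient. It also accounts for ordinary activity loss during the 20 minutes.

**Calculation.** We will fit the initial linear portion of each trace and subtract the slope of enzyme-free blanks. Percent activity will equal 100 × (compound rate / mean vehicle rate). We will fit a four-parameter logistic curve against log concentration and report each IC50 with its confidence interval. For compounds that never reach half inhibition, we will report that the IC50 exceeds the highest concentration tested.

**Quality checks.** Vehicle rates must stand clearly above background. Each compound will be checked for intrinsic fluorescence and for quenching of the product. Rankings will be confirmed with an independent enzyme batch under the same incubation conditions.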